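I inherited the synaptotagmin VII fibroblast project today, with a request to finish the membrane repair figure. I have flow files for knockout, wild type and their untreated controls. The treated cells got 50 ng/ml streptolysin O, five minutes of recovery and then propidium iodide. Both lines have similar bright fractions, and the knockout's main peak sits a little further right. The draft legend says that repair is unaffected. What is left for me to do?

That displaced main peak could mean incomplete resealing, which a gate between the peaks would call success. I'll first see whether untreated knockouts are equally shifted. Then I'll fix each line's gate at its live, untreated 99th percentile and count everything above it.

Stragglers may also have caught up under such gentle conditions. I'll repeat across 50–300 ng/ml with just one minute at 37 °C in calcium, icing before adding dye.

Other groups' results are mixed, so I'll check by imaging attached cells before I trust either version of the legend.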